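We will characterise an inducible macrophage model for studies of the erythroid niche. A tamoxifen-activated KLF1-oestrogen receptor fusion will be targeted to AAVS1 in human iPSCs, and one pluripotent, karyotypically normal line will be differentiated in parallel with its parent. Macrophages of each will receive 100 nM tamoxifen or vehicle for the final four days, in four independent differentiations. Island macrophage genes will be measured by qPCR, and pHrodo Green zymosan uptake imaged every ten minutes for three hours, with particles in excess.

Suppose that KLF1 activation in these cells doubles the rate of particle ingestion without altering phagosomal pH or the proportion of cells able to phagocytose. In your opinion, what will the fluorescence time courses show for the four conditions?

I start with the timescales. pHrodo brightens as phagosomes acidify, roughly 10 to 30 minutes after ingestion, which is short against three hours. With pH unchanged, fluorescence should track cumulative uptake after a similar lag in every condition.

Could anything run out? Particles are in excess, but a macrophage holds perhaps a few dozen. At a rough three to five particles an hour, controls would reach 9 to 15 and induced cells 18 to 30. Filling up could narrow the late gap, but would have to happen within the first few frames to hide it.

I also wonder about tamoxifen itself. Its disturbance of lysosomal pH generally needs micromolar concentrations, at least tenfold above this dose, and the treated parent would reveal any independent effect. Leaky fusion activity might lift the engineered vehicle curve, but would need to approach full activation to erase the contrast, which is unlikely.

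I therefore expect all four curves to rise after a short lag. Parent with vehicle, parent with tamoxifen and engineered cells with vehicle should roughly overlap. Engineered cells with tamoxifen should climb about twice as steeply in background-subtracted fluorescence per cell, perhaps flattening earlier. The fluorescent fraction may rise sooner but should finish at a similar level.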